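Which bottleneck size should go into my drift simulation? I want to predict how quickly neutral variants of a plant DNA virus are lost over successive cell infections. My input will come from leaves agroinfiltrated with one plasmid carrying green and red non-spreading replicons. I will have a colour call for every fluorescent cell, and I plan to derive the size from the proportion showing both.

Count green-only (G), red-only (R) and dual-colour (B) cells, then calculate λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ is the green share.

Linked replicons can contribute very unequally, making dual-colour cells scarce. Treating them as 50:50 can cut your founder estimate by up to about half, so your simulation would lose variants too quickly.

The calculation assumes independent Poisson founders, and its absolute accuracy is unverified. Draw founder numbers from a Poisson distribution with mean λ, excluding zeros for infected cells, and rerun across the range of your repeats.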